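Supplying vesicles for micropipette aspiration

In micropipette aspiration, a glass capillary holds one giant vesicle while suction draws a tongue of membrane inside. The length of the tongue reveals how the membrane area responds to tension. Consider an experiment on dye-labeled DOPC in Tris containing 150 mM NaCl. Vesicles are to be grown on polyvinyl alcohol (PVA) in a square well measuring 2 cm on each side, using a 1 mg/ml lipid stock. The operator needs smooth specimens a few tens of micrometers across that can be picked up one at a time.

Two choices matter most: apply little lipid, and harvest with a gentle stream of buffer. In low salt, vesicles form separate, closed spheres that a tap dislodges. In physiological saline they form crowded hemispheres joined to the film, and a tap brings them off in dense clusters. The capillary would then catch a whole bunch. Sonication is no remedy, because it leaves smaller vesicles with internal tubules and adhering debris.

1. Plasma clean the glass and spin coat it with 5% PVA of molecular weight about 145,000. Dry it at 50°C for 30 minutes.
2. Calculate the lipid volume in µl as 1.3 times the area in cm², divided by the concentration in mg/ml. This well takes 5.2 µl. Spread it evenly so that the vesicles have room to grow apart.
3. Keep the film under vacuum for two hours or longer.
4. Add 1 ml of the saline buffer and leave it at room temperature for about an hour, protected from knocks.
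5. Focus on the film and then a few micrometers higher to distinguish crowded domes from separate spheres.
6. Position a pipette tip just above the film and gently move 200 µl in and out. Do not tap the well.
7. Treat the aspiration chamber with 3 mg/ml beta-casein for five minutes to prevent bursting on the glass, then transfer the vesicles with a cut tip.
8. Inspect the transferred sample for unattached, visibly clean vesicles of roughly 10–100 µm. Groups of touching rings call for less lipid and fewer knocks. Small vesicles or tubules call for softer handling.

This procedure is supported by qualitative images of DOPC, and how salt changes growth remains unproven. Treat the load as a first setting. For charged lipids or other mixtures, tap one chamber, pipette a matching one, and count the single, clustered and defective vesicles from each.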